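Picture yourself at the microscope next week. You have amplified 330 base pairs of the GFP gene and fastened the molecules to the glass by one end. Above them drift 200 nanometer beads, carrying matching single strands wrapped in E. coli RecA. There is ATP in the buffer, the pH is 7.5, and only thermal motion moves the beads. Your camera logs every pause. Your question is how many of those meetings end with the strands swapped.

With that target, hardly any will. Short DNA paired right to its tips is a poor substrate in this assay. You can help RecA nucleate by going to pH 6.5, but still only about one meeting in twenty will stick.

So give the filament somewhere easy to start. Keep your anchored strand at 330 nucleotides, all complementary to the incoming strand, and cover just the middle 250 with the outgoing strand. Now forty bases lie open at each end. Anneal those two strands and cut the hybrid out of a gel, because an uncovered anchor could grab a bead without swapping anything. You can now expect between one in ten and one in five meetings to hold. Leave out RecA, and it should be nearer one in a hundred.

How do you count? Divide the beads that survive washing by all pauses beyond 200 milliseconds. Then call a survivor a product only if it wiggles like a known full duplex.

The evidence here is narrow, so run a pilot. And remember that those open ends may start things by annealing, which matters if you care how RecA enters an intact helix.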